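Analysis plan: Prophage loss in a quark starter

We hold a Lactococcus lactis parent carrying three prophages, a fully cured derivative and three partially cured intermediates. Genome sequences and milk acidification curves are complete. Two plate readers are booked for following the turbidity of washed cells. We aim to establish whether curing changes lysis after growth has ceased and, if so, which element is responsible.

**Primary contrast.** We will compare parent and fully cured cells in detergent-free buffer at 37 °C, allowing either direction of effect. Triton X-100 can erase membrane-dependent differences, while plain buffer at 30 °C may produce too little lysis to expose them.

**Design.** Four independent cultures per strain, harvested at OD600 0.6, will be washed and adjusted to 0.7 in 50 mM potassium phosphate, pH 7.0. Each will be tested at both temperatures, with and without 0.05% Triton. If capacity shrinks, the 37 °C pair stays.

**Outcome.** Blank-corrected readings every 15 minutes will give percentage lysis, 100 × (1 − ODt/OD0). Gaps will be assessed within conditions against between-culture variation and checked on a second day.

**Decision rules.** Runs where both strains barely lyse will be extended and otherwise labelled uninformative. Agreement in Triton will not overrule a reproducible gap without it. Intermediates will be tested under the discriminating condition, and any assignment confirmed by restoring the prophage.

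**Scope.** Prior evidence is too narrow to supply an expected effect size. Conclusions about quark itself will require separate testing.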